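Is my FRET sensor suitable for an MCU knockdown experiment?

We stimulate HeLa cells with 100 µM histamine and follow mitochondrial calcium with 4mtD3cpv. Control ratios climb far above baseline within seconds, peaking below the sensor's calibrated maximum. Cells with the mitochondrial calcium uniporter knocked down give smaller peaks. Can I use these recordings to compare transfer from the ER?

Yes, you can. This sensor runs into trouble when a slow ER leak barely lifts matrix calcium above rest, and that is when mito-R-GECO1 is worth the loss of a ratio. Your histamine response is fast, large and within range, so the concern does not apply. A higher-affinity probe might even saturate and hide the difference. Subtract background from both channels, calculate each cell's peak ratio change from baseline, and compare knockdown with control across independent experiments.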